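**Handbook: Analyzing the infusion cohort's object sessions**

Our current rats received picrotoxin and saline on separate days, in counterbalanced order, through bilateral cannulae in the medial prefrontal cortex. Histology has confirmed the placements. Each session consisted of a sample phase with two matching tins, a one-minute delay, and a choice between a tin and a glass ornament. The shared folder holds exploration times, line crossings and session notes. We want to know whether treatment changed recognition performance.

Use the standard paired analysis for this cohort.

1. **Note the infusion site, because tolerability depends on it.** In the ventral hippocampus, a nominally subconvulsive 150 ng of picrotoxin per side can give most rats seizure-related signs and cut their sampling. This can happen without aversive stress, and at 100 ng too, so a deficit there cannot simply be called forgetting. Our cannulae are prefrontal, where usual doses are not expected to produce those signs. That concern gives us no reason to redesign or discount this experiment.

2. **Read the session notes and apply our preset exclusions.** As in any cohort, these cover convulsive seizures and under 5 seconds of exploration in either phase. Experience varies between laboratories, so this routine reading also confirms that our rats behaved as expected.

3. **Summarize sampling and line crossings by treatment.** Readers need to know that exposure and activity were comparable. Roughly 30 seconds of sampling is a useful guide, although any treatment difference still needs reporting.

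4. **Compute (novel − familiar)/(novel + familiar) and run a paired comparison.** Each rat serves as its own control. Finding that one condition exceeds zero while the other does not is no test of their difference.

5. **Test the treatment-by-object interaction on raw times, then examine each object.** More time on the tin points toward forgetting. Less time on the ornament may indicate a changed response to novelty.

6. **Report the effect with its confidence interval, and interpret it normally.** Intact preference would be unsurprising after prefrontal infusion. Confine the conclusion to that region, since this experiment does not show that the task bypasses the hippocampus. Dorsal hippocampal inactivation can disrupt it even with a one-minute delay.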